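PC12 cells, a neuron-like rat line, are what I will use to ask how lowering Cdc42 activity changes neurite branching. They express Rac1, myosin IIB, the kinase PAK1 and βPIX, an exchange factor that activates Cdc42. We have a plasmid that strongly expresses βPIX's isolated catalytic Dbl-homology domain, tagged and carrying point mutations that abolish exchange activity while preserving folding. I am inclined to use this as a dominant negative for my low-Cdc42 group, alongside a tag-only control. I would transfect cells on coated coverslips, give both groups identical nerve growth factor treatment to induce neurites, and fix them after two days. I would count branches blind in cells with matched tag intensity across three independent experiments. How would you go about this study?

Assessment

An inactive exchange domain lowers Cdc42 activity only if it takes away something the working exchange factors need. Your fragment lacks the SH3 region that binds PAK1 and the regions that dimerize and localize βPIX, so it should displace little endogenous protein from those sites. It could sequester Cdc42, but Dbl-homology domains generally bind nucleotide-loaded GTPases weakly. With, say, 5 µM fragment and a dissociation constant of 50 µM, you would occupy only about a tenth. βPIX also acts on Rac1, so even successful competition would not be specific.

What else could a folded fragment bind? Nonmuscle myosin II, including the IIB in your cells, binds the Dbl-homology domains of βPIX and related exchange factors and restrains their activity. Mutations that abolish exchange need not abolish that binding. A strongly expressed fragment could outnumber endogenous βPIX tenfold or more, compete for myosin and release active exchange factors, although results on this effect differ between labs. Each freed enzyme can activate many GTPases, whereas each fragment can sequester only one. The serious risk is therefore that Cdc42 and Rac1 activity would rise in the group you label low. I cannot be sure of that reversal, but I am confident the construct is an unreliable way to lower Cdc42.

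Tag effects and scoring bias are already covered by your tag-only control, matched intensities and blind counts. Two days of nerve growth factor gives fairly short neurites, but timing is equal between groups, and counting branches per unit length separates branching from outgrowth. None of that would tell you which way Cdc42 had moved.

I would replace the fragment with Cdc42 siRNA and a non-targeting control, starting about two days before nerve growth factor and aiming for partial depletion so neurites still form. Keep your blind scoring and three independent experiments. Confirm by pull-down that active Cdc42 falls while active Rac1 holds roughly steady, and check that modest expression of siRNA-resistant Cdc42 restores normal branching.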